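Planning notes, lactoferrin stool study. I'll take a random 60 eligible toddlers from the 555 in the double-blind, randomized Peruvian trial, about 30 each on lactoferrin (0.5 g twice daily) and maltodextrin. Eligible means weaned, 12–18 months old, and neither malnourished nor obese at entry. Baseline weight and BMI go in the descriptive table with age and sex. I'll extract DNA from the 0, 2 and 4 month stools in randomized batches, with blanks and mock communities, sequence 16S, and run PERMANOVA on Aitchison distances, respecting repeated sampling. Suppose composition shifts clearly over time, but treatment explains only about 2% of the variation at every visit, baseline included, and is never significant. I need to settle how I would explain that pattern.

I would report that the microbiota changed over time, most plausibly through normal maturation and a widening diet, with no detectable effect of lactoferrin on overall composition.

The 2% is about what arbitrary labels would explain. With two groups and 60 children, the chance expectation for R² at one visit is roughly 1/59, or 1.7%. It is also present before the first dose and does not grow with treatment.

Could a difference in starting body size be hiding an effect? Allocation was random, my subsample is random, and both nutritional extremes are excluded, so any imbalance should be modest. To mask lactoferrin, it would have to shift composition appreciably in just the opposite direction, yet the arms do not separate even at baseline. Weight and BMI can stay in the descriptive table.

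I will present the time effect, the treatment R² at each visit and the treatment-by-time test. With about 30 children per arm, subtle changes remain possible, but both groups appear to have followed the same developmental course.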